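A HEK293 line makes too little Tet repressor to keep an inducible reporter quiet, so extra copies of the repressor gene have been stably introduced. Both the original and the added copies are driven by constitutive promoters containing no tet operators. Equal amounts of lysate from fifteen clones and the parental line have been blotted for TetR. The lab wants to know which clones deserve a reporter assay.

Start with what sets a band's intensity. At steady state, synthesis equals loss, so total protein is P = (a + b)/k. Here a is synthesis from the original gene, b is synthesis from the added copies, and k is the rate constant for degradation and dilution. The parent has P₀ = a₀/k₀, giving

P/P₀ = [(a + b)/a₀] × (k₀/k).

This ratio can drop below one if the added protein reduces a or raises k. CRY1 in cells with a clock loop may do both, by repressing its own gene and those of its protective PER partners. Demanding a ratio above one would then reject functional clones.

TetR is also a repressor, but it acts through tet operators, and neither of its promoters has any. Nor does it control a stabilizing partner. Apart from clonal variation, a = a₀ and k = k₀, so

P/P₀ = 1 + b/a₀.

Abundance therefore rises with transgene output, and the ordinary screen is valid. Normalize each band for loading, divide by the parental value, and take the highest clones into the reporter assay, with and without doxycycline.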